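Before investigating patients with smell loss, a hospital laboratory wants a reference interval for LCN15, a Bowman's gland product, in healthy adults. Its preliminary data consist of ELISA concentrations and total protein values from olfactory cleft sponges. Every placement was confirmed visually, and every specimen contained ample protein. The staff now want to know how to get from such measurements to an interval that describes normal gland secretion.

Begin with what enters the tube. Suppose a specimen of volume V contains a mass O of olfactory protein and a mass N of respiratory protein. Let their LCN15 contents per unit protein be a and b, with a much greater than b.

Total protein concentration is P = (O + N)/V, and LCN15 concentration is C = (aO + bN)/V. Writing the olfactory share as s = O/(O + N) gives

R = C/P = b + s(a − b).

Volume has vanished, so added saline is harmless while the assays remain in range. The share s remains, and a high P says nothing about it. Dividing by the respiratory ratio gives the enrichment,

E = R/b = 1 + s(a/b − 1).

Within one person, the collection with greater E therefore has the greater olfactory share. A cleft sponge probably has low s because olfactory patches lie deep, amid respiratory lining. Saline pooled in the cleft can give an E roughly ten times greater. An interval built on sponges could thus mostly describe variation in sampling.

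The procedure follows from this.

1. Position each donor kneeling, face down, with the forehead touching the floor.
2. Introduce 1 mL of saline at 37°C into one nostril and allow one minute. Larger or upright rinses cannot be presumed equivalent.
3. Collect the drainage when the donor stands, freeze it at once in liquid nitrogen, and store it at −80°C.
4. Measure P and C, starting the ELISA near 2.5 µg/mL total protein and adjusting by dilution series. Calculate R.
5. Obtain b from a sponge kept in the nostril for ten minutes. If E is low, examine posture first.
6. Derive reference limits for R by age group, because healthy older adults run lower. Sample patients identically.

The model is untested and omits plasma leakage and retention in sponges. The lavage advantage itself has limited support, so confirm it in opposite nostrils before recruiting widely.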